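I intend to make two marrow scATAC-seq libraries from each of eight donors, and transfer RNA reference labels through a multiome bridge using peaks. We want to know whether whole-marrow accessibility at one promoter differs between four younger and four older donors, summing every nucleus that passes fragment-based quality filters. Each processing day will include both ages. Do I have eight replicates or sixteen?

Confounding by processing day is the obvious concern, but both ages appear on every day.

Your annotation does rely on features that mostly go undetected in any one cell, and such patchy evidence can make a classifier unreliable. In marrow bridge transfer, peaks tend to give more wrong labels than gene activity scores, probably because pooling by gene reduces sparsity.

For that to change a result, however, the labels must enter the calculation. You will sum every passing nucleus, so a monocyte mistaken for a dendritic cell contributes exactly the same fragments to the same donor. Better labels would leave your comparison untouched.

You have eight replicates. Merge each donor's two libraries, normalize the counts, and compare four donors with four, reporting any difference as a property of whole marrow. Go ahead with the peak-based transfer as planned.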